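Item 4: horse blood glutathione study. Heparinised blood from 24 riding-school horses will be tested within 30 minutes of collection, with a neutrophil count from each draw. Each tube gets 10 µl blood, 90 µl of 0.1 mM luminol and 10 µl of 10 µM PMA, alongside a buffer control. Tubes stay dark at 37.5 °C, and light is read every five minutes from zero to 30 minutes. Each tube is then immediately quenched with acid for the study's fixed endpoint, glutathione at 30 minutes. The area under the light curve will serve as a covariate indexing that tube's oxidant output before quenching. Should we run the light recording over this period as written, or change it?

The light curve has a narrow job here, which is to index what each tube produced before its glutathione was fixed. PMA comes to about 0.9 µM in the final 110 µl, ample to activate equine neutrophils, and luminol to about 80 µM. I can imagine the response in diluted horse blood developing slowly, perhaps still climbing at 30 minutes. That would matter if I wanted peak height or total burst capacity. But oxidant that would have been made later cannot affect glutathione already quenched in acid. A longer recording would mean either delaying the fixed endpoint or reading a different tube, and a shorter one would omit relevant exposure.

Are seven readings enough? PMA gives a sustained response over many minutes, so five-minute spacing should support a reasonable trapezoidal area. A brief early spike would be more of a concern with a receptor agonist such as a chemotactic peptide. Any small error from warming or the initial lag falls on tubes handled in the same way.

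Comparing stimulated and buffer tubes, I have the same blood, delay, anticoagulant, luminol and temperature. Both contain haemoglobin, which absorbs blue light, so the control won't reveal that attenuation, and differences in haematocrit will add some scatter between horses. The elevenfold dilution moderates this, and changing the recording period wouldn't remove it. Luminol also reports mainly peroxidase-dependent chemistry, which is acceptable for something described as an index.

Prompt testing limits neutrophil deterioration, and the counts will help explain why some horses give more light, although the tube's total output remains the relevant covariate. Red cells will supply most of the glutathione, which may make the association weak, but that has no bearing on when to record.

Run the recording as written, every five minutes from zero to 30 minutes, then quench immediately. I am confident this is the right window, because it covers exactly the exposure that precedes the glutathione measurement, whether or not the light has peaked.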